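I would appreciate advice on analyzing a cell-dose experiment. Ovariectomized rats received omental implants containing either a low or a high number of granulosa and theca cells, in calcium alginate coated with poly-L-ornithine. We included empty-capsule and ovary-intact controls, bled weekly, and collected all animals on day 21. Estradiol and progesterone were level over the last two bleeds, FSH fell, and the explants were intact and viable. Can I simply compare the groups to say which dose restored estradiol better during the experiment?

Yes, an ordinary group comparison is appropriate. Extra caution is needed when coated calcium capsules stay in beyond a month. From about day 40-60, estradiol can wane despite steady progesterone, suppressed gonadotropins and healthy explants, possibly because the gel calcifies. Findings on that differ between labs, so anyone running longer implants should check estradiol weekly to day 90. Your animals were collected on day 21, well before that window, and you measured estradiol throughout the period you want to describe. You have no need for another crosslinker group.

Fit a mixed model with group, sampling day and their interaction as fixed effects and rat as a random effect. Log-transform concentrations if the spread grows with the mean. Estimate each dose's difference from the empty-capsule group, then the difference between doses, with confidence intervals. Use the ovary-intact animals to judge which dose came closer to the physiological range, remembering that their values vary with the estrous cycle.

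Report FSH and viability as supporting observations, and state your conclusion for the three weeks observed.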